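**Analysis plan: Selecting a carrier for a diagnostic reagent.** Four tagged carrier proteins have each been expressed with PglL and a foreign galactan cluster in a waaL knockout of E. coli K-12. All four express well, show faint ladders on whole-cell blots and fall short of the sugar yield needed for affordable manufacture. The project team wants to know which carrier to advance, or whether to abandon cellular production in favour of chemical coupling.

**Rationale.** All four candidates share a host that may be limiting them. Native O-antigen genes persist in K-12 after waaL removal and, in some systems, reduce conjugate yield by around a factor of ten. Deciding now could discard a workable manufacturing route.

**Baseline.** For each carrier, conversion will be G/(G+U), using background-subtracted signals for the full ladder (G) and bare protein (U) on unsaturated anti-tag blots. Galactan antiserum and PglL-negative cultures will establish ladder identity. If conversion proves high, the present host will stand.

**Host test.** Otherwise, we will delete wbbH through wbbL by recombineering, remove the marker and preserve wecA and required precursor genes. Each plasmid set will be induced identically in both backgrounds. Improvement has been shown for very few glycan and carrier combinations, so we will measure it for each candidate.

**Decision.** Carriers will be ranked by purified conjugate sugar per litre in their better host, because poor carrier expression can inflate conversion. Persistently low conversion will prompt checks of glycan supply and PglL expression. Only then will costs be compared with chemical coupling.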